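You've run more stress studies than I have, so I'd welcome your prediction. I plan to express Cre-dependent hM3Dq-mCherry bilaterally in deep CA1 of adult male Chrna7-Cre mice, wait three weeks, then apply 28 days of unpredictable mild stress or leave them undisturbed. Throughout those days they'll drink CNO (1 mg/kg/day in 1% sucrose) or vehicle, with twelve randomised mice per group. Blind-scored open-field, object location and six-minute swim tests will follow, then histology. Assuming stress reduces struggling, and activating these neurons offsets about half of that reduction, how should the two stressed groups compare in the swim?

The stressed mice on CNO should struggle more, and float less, than the stressed mice on vehicle, landing about halfway back to the unstressed controls. For illustration, if stress cut struggling from 120 to 60 seconds, I would expect about 90 with CNO.

My one hesitation would be CNO itself, because some converts to clozapine and only one of those two groups receives it. Could that erase or mimic the rescue? It would take enough clozapine to sedate the mice or otherwise shift their swimming. But 1 mg/kg is a modest dose even as a single injection, and yours is sipped over a whole day, so peak levels will be much lower. Both compounds clear within hours in mice, so four weeks shouldn't produce much accumulation either. Your open field and unstressed CNO group would also reveal a gross change in activity. I wouldn't expect this to alter the comparison.

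So I'd predict a partial rescue, with some overlap between individual animals at twelve per group.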